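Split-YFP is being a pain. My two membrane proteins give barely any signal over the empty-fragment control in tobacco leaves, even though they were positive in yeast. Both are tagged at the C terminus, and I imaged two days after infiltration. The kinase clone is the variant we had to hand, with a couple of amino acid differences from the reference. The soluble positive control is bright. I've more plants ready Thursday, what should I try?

My first bet is tag placement. The YFP halves must be on the same side of the membrane, ideally in the cytosol, and the soluble control doesn't test that. Check both proteins with DeepTMHMM today, and compare the tag positions with those that worked in yeast.

For Thursday, I'd work through these in order:

1. Put the tags on cytosolic ends. If either C terminus faces the lumen or apoplast, or carries a targeting or lipidation signal, move the tag to a cytosolic N terminus or loop, without disrupting any signal peptide. If cloning won't be ready, swap the halves between partners if you have those constructs, although that won't fix wrong topology.

2. Improve and check expression. Use young, fully expanded leaves, each Agrobacterium strain at an OD600 of about 0.3, and p19 at 0.1 to 0.2. Rest the mix for two to three hours in infiltration buffer with 150 µM acetosyringone, then image on days two, three and four. Freeze leaf discs for a blot, heating samples at 37 to 50 °C because boiling can aggregate membrane proteins.

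3. Check that the proteins meet. Full-length fluorescent fusions, if available, will show whether one is stuck in the ER.

4. Look at the kinase substitutions. If this same clone worked in yeast, they are a less likely cause. If it wasn't the same, or they affect a catalytic motif, targeting signal or likely binding surface, obtain the reference version and compare the two.

The quickest diagnostic is to pair each fusion with a free cytosolic complementary half, using the fragments' tendency to self-assemble. Signal shows that the fusion is expressed with an accessible tag, while no signal sends you to the blot. For judging the interaction itself, use an unrelated protein in the same membrane as your negative control, on the same leaf, because free fragments can give misleadingly high background.

If both proteins accumulate, colocalise and face the right way but still give nothing, switch to co-immunoprecipitation or FRET-FLIM.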